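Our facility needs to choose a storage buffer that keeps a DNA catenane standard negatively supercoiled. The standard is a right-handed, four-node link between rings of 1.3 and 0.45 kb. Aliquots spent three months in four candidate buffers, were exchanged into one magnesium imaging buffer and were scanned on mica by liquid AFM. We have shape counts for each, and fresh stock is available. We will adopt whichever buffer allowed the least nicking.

Treat increased clustering as the likely sign of nicking, and calibrate before ranking buffers. Choosing the most compact sample could select the worst one. Mg²⁺ deposition removes most plectonemes, while right-handed linking favors a positive fold that bunches nicked catenanes and is suppressed by negative supercoiling.

Measure the clustered fraction, keeping untraceable molecules, in fresh supercoiled stock (S), deliberately nicked stock (N) and each stored aliquot (C). Confirm that N clearly exceeds S, then choose the lowest value of (C − S)/(N − S). Shape is not a validated damage assay, so verify the winner by electrophoresis.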